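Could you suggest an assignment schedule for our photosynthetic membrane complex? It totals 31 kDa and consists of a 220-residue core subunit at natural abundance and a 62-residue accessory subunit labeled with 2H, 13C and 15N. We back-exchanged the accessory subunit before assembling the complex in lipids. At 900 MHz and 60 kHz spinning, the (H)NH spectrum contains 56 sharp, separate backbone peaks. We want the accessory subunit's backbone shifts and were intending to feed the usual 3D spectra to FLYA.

Your intended approach is right, and the six standard spectra are all I would book.

They become inadequate when a few hundred labeled residues crowd the amide plane. Carbon shifts can then no longer be grouped reliably by their shared amide, and it pays to plan a 4D CO/CA pair or a 3D nitrogen-linking pair from the beginning. Your complex has that sort of mass, but the core is effectively invisible in these experiments. You are assigning 62 residues, nearly all with an amide peak of their own.

1. Start with (H)CANH. Follow it with brief trials of the longer transfers, especially the CB experiments, to set the number of scans.

2. Record (H)(CO)CA(CO)NH to obtain the CA of each preceding residue.

3. Record (H)CO(CA)NH and (H)CONH for each residue's own and preceding CO. Then collect (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for the corresponding CB shifts. Keep the sample temperature and referencing consistent throughout.

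4. Pick the peaks, make sure all six experiments are defined in the FLYA library, and supply only the accessory subunit's sequence.

5. Set the proton tolerance to 0.07 ppm and the carbon and nitrogen tolerances to 0.4 ppm. Perform ten runs with a population of 50 and 15,000 iterations.

6. Accept a shift when at least eight runs agree. Report a residue as assigned only if it has two or more assigned backbone atoms and lies in a stretch of at least two such residues.

7. Walk through every stretch in the spectra, since agreement between runs does not prove correctness, and fill in what you can manually.

A few gaps may remain at prolines or mobile termini. Higher dimensionality would not bring back absent amide signals, so those gaps are no reason to enlarge the schedule.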